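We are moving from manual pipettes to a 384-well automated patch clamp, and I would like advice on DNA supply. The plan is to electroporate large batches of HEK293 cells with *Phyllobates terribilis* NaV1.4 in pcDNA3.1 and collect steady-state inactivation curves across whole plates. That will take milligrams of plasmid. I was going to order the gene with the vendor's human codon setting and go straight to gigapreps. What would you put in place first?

Change the gene order first. Your DNA passes through *E. coli* whichever instrument records the currents, and this gene recombines there in pcDNA3.1, even after commercial optimization for human cells. A version recoded to differ as much as possible from the original DNA is stable and makes working channels. Since you are buying a gene anyway, buy that kind.

Take your reference from directly sequenced cDNA PCR products, which bacteria have had no chance to alter. Swap synonymous codons to change as many bases as you can, confirm that the translation is identical, and have the vendor disable automatic optimization. There is no established percentage to reach.

Before the gigapreps, grow about ten clones both normally and in a strain for unstable DNA at 30 °C, with a stable pcDNA3.1 plasmid alongside. Regrow at production scale, digest, and fully sequence those with the expected bands.

Expect small currents even from correct DNA. Run a pilot plate against mock-transfected cells, and commit to full batches once the sequence holds and the signal is clear.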